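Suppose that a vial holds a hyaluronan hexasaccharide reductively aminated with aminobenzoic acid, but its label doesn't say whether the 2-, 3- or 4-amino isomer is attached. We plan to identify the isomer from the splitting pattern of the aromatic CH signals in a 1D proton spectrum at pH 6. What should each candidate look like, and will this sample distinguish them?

Begin with the source of the splittings. Protons on adjacent aromatic carbons couple by about 8 Hz, while more distant pairs couple by roughly 2 Hz or less. Counting only the large couplings, a proton with n adjacent CH neighbors gives n + 1 lines.

It follows that the 2-isomer gives two doublets and two triplets. The 3-isomer has one isolated proton, so it gives a near-singlet, two doublets and a triplet. The symmetrical 4-isomer gives two apparent doublets of two protons each.

Next, ask whether pH enters this argument. It becomes a concern when restraints are needed from both the aniline NH and the ring-opened GlcNAc amide NH, which exchange with water. For the tetrasaccharide bearing the 2-isomer, that measurement is best made at pH 9.4 and 5 °C. Every proton counted above, however, is bound to carbon and doesn't exchange, so the neighbor counts hold whatever the NH signals do.

Record the spectrum at pH 6, integrate the aromatic multiplets, and assign the isomer whose pattern fits.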